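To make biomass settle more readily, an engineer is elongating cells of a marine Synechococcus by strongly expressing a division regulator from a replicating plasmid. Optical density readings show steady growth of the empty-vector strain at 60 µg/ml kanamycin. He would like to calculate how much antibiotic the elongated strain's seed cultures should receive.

Let C be the empty-vector dose, which reflects resistance alone. Adding the regulator imposes a second limit, since selecting for more plasmids presumably also selects for more damaging protein. That limit can lie near C/10. Allowing a margin gives a starting dose of C/15, here 4 µg/ml.

Damage takes generations to show, so initial density readings may endorse about four times too much antibiotic. Therefore, serially subculture twofold dilutions from C to C/32, choosing one that retains the plasmid without releasing pigment into the supernatant. These ratios come from one freshwater species and need that check.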